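Antibodies against CD4 are meant to pull T cells out of a spleen sample and leave the B cells behind. That assumption comes from mice. In rats, most B cells of the spleen's marginal zone also carry CD4, so the same procedure is expected to discard many of them.

In general, a marker's exclusivity is known only for the species, tissue and stage where somebody looked.

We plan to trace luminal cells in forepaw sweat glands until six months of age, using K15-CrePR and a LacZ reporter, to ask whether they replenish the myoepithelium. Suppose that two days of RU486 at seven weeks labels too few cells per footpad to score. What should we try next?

This plan also trusts a single marker, and pushing such a marker harder collects more of whatever shares it. K15 corresponds to CD4, and myoepithelial cells to the rat B cells. Longer dosing could mark more of them directly, imitating replenishment.

The difference is that the setting that matters here appears to be age. K15-CrePR can be luminal-specific in developing glands, yet mark both layers after even a short adult pulse. Results vary between labs, so verify this.

1. Pilot daily RU486 on postnatal days 5–9, at a dose suitable for pups.
2. At day 22, stain for luminal K8 and myoepithelial smooth muscle actin.
3. Continue if luminal labelling clearly exceeds vehicle controls and myoepithelial labelling is near zero.
4. Age littermates to day 180 without further drug, alongside separately housed vehicle litters.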